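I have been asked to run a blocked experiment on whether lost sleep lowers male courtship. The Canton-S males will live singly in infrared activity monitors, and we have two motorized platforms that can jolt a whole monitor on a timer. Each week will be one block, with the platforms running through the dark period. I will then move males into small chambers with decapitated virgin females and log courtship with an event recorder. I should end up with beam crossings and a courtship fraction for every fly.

The courtship of a shaken Canton-S male depends on the schedule he was shaken on. A night from lights-off to lights-on, ZT12-ZT0, leaves it roughly intact. The same 12 hours at ZT16-ZT4 reduce it, and 16 hours impair it severely. Putting the flies in monitors doesn't change that. More weekly blocks of the overnight plan would only give me a more precise answer near zero, and tempt me to say that sleep doesn't matter.

So here is what each block needs.

1. I'll randomize males among three monitors and record an undisturbed baseline day, counting five or more minutes of inactivity as sleep.

2. The first platform will run for 16 hours, ZT8-ZT0, at about 15 seconds per minute. This is the change that matters most, and it keeps my morning test slot.

3. The second will run over ZT16-ZT0 at 30 seconds per minute. Both then deliver 240 minutes of shaking and stop together. Without this group, I couldn't answer someone who says I simply rattled the flies too much.

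4. The third monitor will sit clear of any vibration. I'll match the platforms' intensity and swap their schedules between weeks.

5. About 30 minutes after lights-on, I'll start 10-minute assays with the groups interleaved and coded. I'll also film walking, since the 16-hour males will still move but be slower.

6. Spare males will stay in each monitor so I can compare their recovery sleep with the same hours at baseline. I expect rebound after 16 hours and none after 8.

The 8-hour males should court much more despite equal shaking. To blame sleep loss alone I would need a non-mechanical method too, as the longer disturbance might add fatigue or stress. For this job, I'll program the two timers as above and make 16 hours versus 8 hours, within blocks, my main comparison.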